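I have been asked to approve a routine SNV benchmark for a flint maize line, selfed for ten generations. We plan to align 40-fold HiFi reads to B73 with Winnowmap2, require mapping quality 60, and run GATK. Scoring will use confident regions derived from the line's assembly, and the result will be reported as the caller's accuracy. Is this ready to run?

Most people would ask about allele dosage in a crop, but a diploid selfed this long has hardly any dosage to get wrong.

What bothers me is that every convincing signal inside a boundary is assumed to have arisen there. With enough observations, even occasional strays add up to many false records. Wildlife surveyors meet this when an animal calling from outside a plot gets recorded inside it, and empty ground is counted as occupied.

My plots are the confident regions. Reads from flint sequence absent in B73 have no correct home, and can land on related repeats inside those regions with full mapping quality. I would get clusters of false SNVs and blame GATK. This can cost more accuracy than polyploidy, so an inbred is no easy case.

The plan needs two changes. I'll make minimap2 the default and run Winnowmap2 beside it, expecting the latter to give lower F1 here despite their tie in humans. I couldn't have deduced that ranking, and the evidence for it is thin. I'll also simulate 10-fold and 30-fold reads from our assembly, keep those with over half their bases from one-to-one regions, and compare with the unfiltered set. If strays are at fault, precision should rebound and stop falling with depth.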